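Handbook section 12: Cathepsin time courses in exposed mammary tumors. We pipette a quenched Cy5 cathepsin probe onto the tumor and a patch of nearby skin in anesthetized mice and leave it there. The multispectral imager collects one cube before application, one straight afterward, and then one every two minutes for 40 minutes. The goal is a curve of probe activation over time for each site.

1. Keep acquisition settings identical, so that references match the data. Take tissue and bare-stage spectra from each mouse's pre-probe cube.
2. Record intact probe on skin immediately after application, and compare it with probe in a tube. Quenched probe still glows, sometimes with a shifted spectrum, and a single Cy5 reference counts most of that glow as activation. Avoid tumor, which can activate probe within a minute.
3. Record activated probe on tumor at its peak, around 30 minutes, to capture binding and tissue optics.
4. Subtract matching autofluorescence from both probe spectra, so that they describe probe alone.
5. Unmix every cube into these four fixed components with nonnegative weights. Unlike first-frame subtraction, this can follow pooling and drainage.
6. Sum only activated signal, subtract its pre-probe value, and divide by treated area, plus volume if it varies.
7. Check that skin stays low and an inhibitor suppresses the tumor's rise, since solvent and concentration also shift spectra.

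The accuracy gained is unknown, so compare fits with and without intact probe. If the spectra are indistinguishable or their weights seesaw, use one dye spectrum, baseline subtraction and an inhibitor control.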